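A 5 kb PCR fragment missing sixty terminal bases looks full-length on a routine gel. Such missing ends probably explain why some clean-looking fragments assemble poorly in yeast, so the ends are tested with short primers. In general, one size measurement lumps near neighbours together under the expected name.

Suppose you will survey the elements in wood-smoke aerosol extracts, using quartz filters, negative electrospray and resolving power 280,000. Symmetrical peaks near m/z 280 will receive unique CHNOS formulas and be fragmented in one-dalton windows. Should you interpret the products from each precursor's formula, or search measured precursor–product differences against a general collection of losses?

Here too, position alone certifies identity, so anything unresolved goes uncounted.

| | PCR | Aerosol |
|---|---|---|
| Reassuring sight | Clean band | Symmetrical peak |
| Blind spot | About 1% of length | About 1 mDa |
| Assumed content | Intact fragment | One CHNOS composition |
| Second test | End primers | Fragment losses |

The first option would understate elemental diversity if other elements are present. Unlike a PCR product, the sample can't be remade correctly, so the interpretation must change.

In terrestrial organic matter, tidy peaks, particularly CHOS ones, can hide ions containing P, Cl or F. For smoke this is a suspicion, which the second option tests. Include losses with those elements, start at ±0.2 mDa, and tally formula-contradicting matches before filtering. If they recur above decoy levels, reassign with the added elements and seek confirmation from isotopologues or higher resolution.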